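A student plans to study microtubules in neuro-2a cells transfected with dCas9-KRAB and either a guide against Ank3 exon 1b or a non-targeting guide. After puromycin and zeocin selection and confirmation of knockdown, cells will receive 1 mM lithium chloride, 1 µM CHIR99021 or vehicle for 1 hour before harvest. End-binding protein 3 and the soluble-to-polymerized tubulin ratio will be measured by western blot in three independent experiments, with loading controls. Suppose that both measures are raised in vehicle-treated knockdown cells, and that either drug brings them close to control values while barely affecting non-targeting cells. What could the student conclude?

The knockdown here is transcriptional repression of an intact gene, so a drug could in principle appear to rescue the cells simply by switching Ank3 back on. The timing makes that very unlikely. Within one hour, the drug would have to overcome repression by dCas9-KRAB, which is still present, and the cell would have to transcribe a gene hundreds of kilobases long, process the message and make enough ankyrin-G to reorganise its microtubules. At roughly 2 to 4 kilobases per minute, transcription alone would use up most or all of that hour, if not longer. Kinase inhibition, by contrast, changes protein phosphorylation within minutes, and microtubules turn over on a similar timescale. The rescue is therefore best read as occurring while Ank3 remains repressed.

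The student could first conclude that repressing Ank3 exon 1b raises end-binding protein 3 levels and shifts tubulin towards the soluble pool. This is consistent with less stable, more dynamic microtubules, although the blots measure protein amounts and partitioning rather than growth rates.

The second conclusion is that these changes are rapidly reversible and probably depend on glycogen synthase kinase 3 (GSK3) activity. Lithium has several targets and inhibits GSK3 only partly at 1 mM, but CHIR99021 is a chemically unrelated and much more selective inhibitor, so their agreement points to the shared target. Their small effect in non-targeting cells suggests that they correct a disturbance caused by the knockdown, and the student should support this by testing the interaction between guide and treatment across the three experiments.

GSK3 could lie directly downstream of ankyrin-G or act in a parallel pathway that compensates for its loss. In either case, lithium and CHIR99021 acutely normalise both microtubule measures in Ank3-repressed neuro-2a cells.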